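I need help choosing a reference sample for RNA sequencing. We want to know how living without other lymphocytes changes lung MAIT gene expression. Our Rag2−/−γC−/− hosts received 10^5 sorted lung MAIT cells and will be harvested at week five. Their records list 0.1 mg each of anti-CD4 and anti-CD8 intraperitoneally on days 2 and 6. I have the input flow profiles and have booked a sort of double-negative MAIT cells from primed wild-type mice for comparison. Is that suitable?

Change the booking to cover all three subsets. A double-negative reference assumes that the antibodies permanently removed coreceptor-positive MAIT cells. Two early doses clear conventional T cells, but the graft subsequently expands to nearly its usual frequency, with CD4+, CD8+ and double-negative cells in roughly wild-type proportions. Against your proposed reference, ordinary subset differences, including Cd8a expression, would look like effects of the host.

Before making libraries, stain a few recipients for CD3, MR1 tetramer, CD4 and CD8. Confirm that tetramer-negative T cells are absent, count the MAIT cells, and compare their split with your input and, if available, untreated recipients. Exclude masking by residual antibody if either coreceptor seems missing. This check matters because the evidence is limited and allows modest shifts.

If the proportions match your wild-type mice, sequence total MAIT cells from both. If they differ, compare matched subsets. Include untreated recipients where possible, since preserved proportions do not establish that antibody exposure leaves transcription unchanged.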